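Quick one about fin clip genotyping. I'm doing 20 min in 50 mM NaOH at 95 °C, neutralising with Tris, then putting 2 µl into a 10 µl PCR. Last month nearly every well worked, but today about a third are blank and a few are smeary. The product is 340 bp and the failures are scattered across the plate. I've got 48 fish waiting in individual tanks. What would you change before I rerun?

My best bet is inhibition from too much lysate, since 2 µl is a fifth of your reaction and clip size varies between fish.

1. Vortex and spin the lysates, dilute the supernatant 1:10 in water, and use 1 µl.
2. Check that you neutralised with a tenth volume of 1 M Tris, pH 8, and mixed every well.
3. Look for low volumes, and seal tightly, because 10 µl reactions evaporate easily.

First test six failures and two successes, neat and diluted, plus a water control. If dilution rescues them, run all 48 that way. If even the previous successes fail, use fresh primers and master mix.

For stubborn samples, reheat any remaining tissue in freshly made NaOH before considering reclipping. Keep the fish separate, with daily water changes, until they're called.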